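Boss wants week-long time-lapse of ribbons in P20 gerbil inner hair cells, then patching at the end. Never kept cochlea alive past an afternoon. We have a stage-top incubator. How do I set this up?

Apical inner hair cells from P20 gerbils can stay patchable for a week, but they regress in ordinary medium. Millimolar calcium closes most resting transducer channels, removing a depolarising current that maintains maturity, so fast BK current disappears by about day 5 and the immature inward rectifier returns. Ribbon stability is uncertain, and dissection damages the afferents, so pilot this first.

Dissect the apical turn in cold, oxygenated solution with 1.3 mM calcium. Culture at 37°C on collagen-coated coverslips in 100 to 150 µl DMEM/F12 with 10 mM HEPES, 2% or 7% serum and ampicillin. Avoid streptomycin, which damages hair cells. To preserve more BK, buffer free calcium to about 40 µM with roughly 2.2 mM HEDTA, checking this for your medium. Change half the medium every two days and take confocal stacks once or twice daily, at 0.3 to 0.5 µm spacing and minimal power.

Sort out labelling early. Imaging before patching needs something like AAV carrying fluorescently tagged RIBEYE, injected into the ear in the first postnatal days. Pilot this in gerbil and keep expression low, because excess RIBEYE forms aggregates. The quicker option is a fluorescent ribbon-binding peptide in the patch pipette, although that limits imaging to the life of the recording.

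When patching, check BK near −25 mV, 0.7 to 1 ms after stepping from −84 mV, since resting potential can stay normal in regressed cells. Compare with ordinary-medium cultures and acute preparations at P20, P23 and P27. Hold acute tissue under a grid, perfuse at 35 to 37°C and image every two to five minutes for an hour or two before patching. Fix the other ear for CtBP2 and GluA2 staining to get synapse counts across the week.

If the P20 cultures fail, use the acute series or culture explants from about P3 to P5. Attach them to Cell-Tak-coated glass dishes in DMEM/F12 with N2 and ampicillin, at 37°C and 5% CO2. Add virus at plating and allow several days for expression. These cells can be patched, but they won't mature normally, so you would be studying developing ribbons.

Before committing animals, run the incubator for 48 hours with medium alone to check evaporation, pH and dish temperature. Then keep an unimaged sister explant alongside your first culture to separate light damage from culture decline.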